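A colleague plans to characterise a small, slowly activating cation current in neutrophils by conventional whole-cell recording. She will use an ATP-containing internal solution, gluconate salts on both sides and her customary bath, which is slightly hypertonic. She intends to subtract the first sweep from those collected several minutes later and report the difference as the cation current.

**Review:** The difference trace will include everything that grows after break-in, and in these cells that includes the "swelling-activated" anion current. Despite its name, it develops in a slightly hypertonic bath. Gluconate lowers it but still crosses the channel, at around one-sixth of the permeability of chloride. The first sweep precedes this growth, so subtracting it corrects none of it.

The main decision is whether anything has to enter through the pipette. If nothing does, amphotericin perforated patch keeps the anion current essentially absent. She should then watch for the depolarising current of NADPH oxidase, which often starts unprompted.

If she needs to introduce a chelator or messenger, she should retain the gluconate, keep pipette ionic strength at 154 mM, and put 100 µM NPPB in the bath. Inhibition at this dose is established in chloride, whereas the case for it in gluconate is practical experience. She must first show that the drug spares her cation current.

I recommend perforated patch by default, and gluconate with NPPB for experiments that require dialysis.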